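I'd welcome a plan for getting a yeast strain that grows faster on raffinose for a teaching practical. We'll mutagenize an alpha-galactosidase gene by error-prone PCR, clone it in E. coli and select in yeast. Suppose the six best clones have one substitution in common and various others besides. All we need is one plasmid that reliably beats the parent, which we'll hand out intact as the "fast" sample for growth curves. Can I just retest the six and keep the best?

Yes, go ahead. A substitution common to all winners needs care when you want to credit it with the improvement, because it may have filled much of the library before selection. You are going to use a whole plasmid on the strength of its measured performance. That choice is the same whether the shared substitution does all the work or none, so you have no need to sequence unselected clones or build single mutants.

1. Recover the six plasmids and transform each into fresh cells of the class strain, with the parent plasmid alongside. This shows whether the advantage travels with the plasmid.
2. Grow several independent transformants of each on raffinose from the same starting density, using the medium and temperature the students will use.
3. Compare growth rates, looking for a consistent advantage that is large enough to see within the practical's schedule.
4. Take the plasmid that beats the parent most convincingly, freeze stocks of it and its transformed strain, and hand it out as your fast sample.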